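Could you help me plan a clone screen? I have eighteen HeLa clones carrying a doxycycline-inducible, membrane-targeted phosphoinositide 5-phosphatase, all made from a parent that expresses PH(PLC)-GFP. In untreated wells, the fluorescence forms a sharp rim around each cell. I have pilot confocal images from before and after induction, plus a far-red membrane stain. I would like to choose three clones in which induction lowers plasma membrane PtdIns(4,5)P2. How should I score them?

Score them by imaging the sensor, as is usual for these cells.

PH(PLC) is a poor screen when you are trying to raise PtdIns(4,5)P2 in Arabidopsis roots. There it can remain cytosolic despite a large increase, so an unchanged image says little, and every line needs a direct lipid measurement. Your sensor, however, already forms a sharp rim. It is binding the membrane pool that you intend to remove, and its release on depletion is a well-established readout in mammalian cells. You do not need to radiolabel eighteen clones.

1. Plate every clone and the parent at similar density, with doxycycline and vehicle wells for each. Repeat the experiment on three separate days.
2. Add the membrane stain shortly before imaging. Take confocal sections through the middle of the cells, using fixed settings that avoid saturated pixels.
3. Choose healthy cells with moderate GFP expression, without regard to where the GFP lies. Draw the membrane region from the far-red channel so that you can still find it when the green rim disappears. Draw a cytosolic region that excludes the nucleus.
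4. Subtract background and divide mean membrane GFP intensity by mean cytosolic intensity for each cell. Average within each well, and treat the separate days as your replicates.
5. Divide each clone's induced ratio by its vehicle ratio. A value reproducibly below the parent's indicates depletion.
6. Choose three clones with a clear drop in most cells and a parent-like rim in vehicle. A weak rim without doxycycline may mean that the construct leaks.
7. Run a dose and time series on those three, and adopt the mildest induction that reliably releases the sensor.

Report the result as a relative loss of plasma membrane PtdIns(4,5)P2, since the ratio does not give an absolute concentration.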